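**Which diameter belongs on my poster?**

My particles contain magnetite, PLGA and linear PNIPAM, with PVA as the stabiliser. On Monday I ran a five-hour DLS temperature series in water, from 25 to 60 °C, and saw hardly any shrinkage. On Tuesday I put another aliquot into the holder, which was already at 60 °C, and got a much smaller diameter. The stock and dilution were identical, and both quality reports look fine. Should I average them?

Keep them separate, because both may be correct. Tuesday's aliquot passed through the transition, around 32–35 °C, much faster. Uncrosslinked PNIPAM particles end up smaller when heated quickly, possibly because more, smaller globules form, although that mechanism is uncertain. The difference persists in water, so Monday's long run did not bring you closer to a single true size.

For the poster, repeat Tuesday's treatment under control. Collect five readings at 25 °C, then heat uninterrupted to 60 °C at roughly 10 °C/min or more. A probe in a matching cuvette of water will tell you the real rate. After about 30 seconds, or once the size is steady, collect another five. Cool, confirm recovery, and do three to five cycles.

Quote 100×(1 − hot diameter/cold diameter) alongside the rate, weighting, medium and time spent hot. A separate stepped series like Monday's tells you where the transition lies.

Should you move to saline or PBS, take the hot readings promptly and include a water control, as aggregates can keep growing for hours.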